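Dear student,

A hasty reader would say that shortening a replication origin had strengthened it, on seeing more newly copied DNA at a nearby test site. But the deletion can simply draw that site up a peak of signal. Whenever the part being sampled shifts, a comparison can report that shift as biology. Now consider your proposal.

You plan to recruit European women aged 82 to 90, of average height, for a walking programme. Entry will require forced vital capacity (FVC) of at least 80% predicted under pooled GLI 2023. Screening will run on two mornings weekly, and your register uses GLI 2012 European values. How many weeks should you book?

Your timetable depends on a curve whose contributors differ from age to age, and such curves lean toward whoever predominates. Moving into old age is like moving up that peak: Europeans, with the biggest volumes, dominate despite the fixed group weights. This probably inflates late predictions, so your register's pass rate would promise too many recruits.

Pooled values need not lie between group values. GLI 2023 FVC overtakes the 2012 European prediction around 78 in women and 91 in men, so your candidates' percentages will fall. You can't move the reference's sampling as you could a test site, but you can rescore. Multiply each registered percentage by old prediction over new, count those still reaching 80%, and book your weeks from that pass rate.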